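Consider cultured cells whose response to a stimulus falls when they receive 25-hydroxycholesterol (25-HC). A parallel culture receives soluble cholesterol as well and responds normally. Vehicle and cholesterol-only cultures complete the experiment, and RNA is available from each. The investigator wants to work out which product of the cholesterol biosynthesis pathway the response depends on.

The usual argument names whichever product was added back, but it assumes without checking that the inhibition persisted.

Let the response depend on cholesterol, C, and intermediates, I. By repressing SREBP-2 targets, 25-HC can reduce both. If supplementation raises C while I stays low, recovery points to C. However, soluble cholesterol can also restore those targets, despite what feedback predicts. Then C and I may rise together, and recovery is expected whichever one matters.

The response alone therefore cannot separate the explanations. We need a second observation, the state of repression during rescue.

Measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR in all four cultures. Since product roughly doubles each cycle, relative expression within a replicate is R = 2^(−ΔCt) for the treatment divided by 2^(−ΔCt) for vehicle, where ΔCt is target Ct minus reference Ct.

If R stays as low in the rescued culture as with 25-HC alone, bypass is probable. If R returns towards 1, cholesterol supply, resumed synthesis and neutralisation of 25-HC remain indistinguishable. R describes expression, so establishing flux still requires isotope tracing.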